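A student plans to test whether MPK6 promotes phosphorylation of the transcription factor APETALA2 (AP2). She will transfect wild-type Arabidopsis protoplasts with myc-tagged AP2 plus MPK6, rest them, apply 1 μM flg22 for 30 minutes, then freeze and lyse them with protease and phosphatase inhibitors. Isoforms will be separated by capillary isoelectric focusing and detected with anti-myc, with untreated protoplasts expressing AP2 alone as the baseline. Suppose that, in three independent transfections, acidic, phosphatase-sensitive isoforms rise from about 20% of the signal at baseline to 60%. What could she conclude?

The phosphatase sensitivity is good evidence that the acidic isoforms are phosphorylated AP2, and a rise from 20% to 60% is substantial. The difficulty in assigning it to MPK6 is that her two samples differ in both the added kinase and the flg22 treatment.

Wild-type protoplasts have their own FLS2 receptor and downstream cascades. At 1 μM, flg22 strongly activates endogenous MPK3, MPK6, MPK4 and MPK11 within minutes, along with calcium-dependent kinases. MPK3 and MPK6 in particular share many substrates, and anti-myc detection will report the shift whichever kinase caused it.

Could that background plausibly account for all forty percentage points? AP2 is overexpressed, so the native kinases might modify only part of the pool. However, they act catalytically and have thirty minutes to work, and a single added phosphate can move a molecule into the acidic fraction. If AP2 is a good MAPK substrate, they could readily produce most or all of the shift. She could therefore get the same result even if the transfected MPK6 contributed nothing, and the untreated baseline cannot reveal that.

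She could conclude that flg22 treatment combined with MPK6 overexpression increases AP2 phosphorylation, but not that MPK6 is responsible. The essential missing sample is AP2 with empty vector plus flg22, which I would expect to shift as well if AP2 is a target of this pathway. She should run AP2 with and without MPK6, each with and without flg22, ideally adding a kinase-dead version. An extra shift with active MPK6 over the flg22-only sample would support her hypothesis. If flg22 alone already gives the full shift, she should use mpk6 mutant protoplasts complemented with active or kinase-dead MPK6, bearing in mind that MPK3 may compensate. Showing that the phosphorylation is direct would also need a kinase assay with purified proteins.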